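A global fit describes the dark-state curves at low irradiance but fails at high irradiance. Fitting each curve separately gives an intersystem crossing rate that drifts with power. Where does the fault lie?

The fault most likely lies in the modelled excitation rate, since the true intersystem crossing rate should not depend on power.

If the fitted rate falls with power, suspect singlet saturation or averaging over a nonuniform beam. Include both explicitly, and remeasure the beam profile and power at the sample. Check detector linearity with a neutral density filter in the emission path.

If the drift survives, the model probably lacks a process. A rising rate suggests photoionisation or bleaching, especially if long pulses fit worst and flowing the sample helps. A falling rate suggests light-driven reverse intersystem crossing.

The quickest check is the same power series on rhodamine 110 or another well-characterised dye. Similar drift implicates the calibration or analysis. Meanwhile, report rates only from the range where they stay constant.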